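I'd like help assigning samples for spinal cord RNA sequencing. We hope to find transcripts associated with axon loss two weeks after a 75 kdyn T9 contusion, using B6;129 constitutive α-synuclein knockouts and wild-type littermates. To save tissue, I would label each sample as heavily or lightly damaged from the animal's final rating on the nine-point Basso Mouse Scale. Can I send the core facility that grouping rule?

That rule risks reversing your labels. These knockouts walk about two points worse than controls after this contusion while retaining more axons just above the lesion centre. Reserve sections there for counting, and score both genotypes blind and drug-free on days 7 and 14. If knockouts lag and you also want to know whether they can step, use a separate cohort and rescore 15 minutes after intraperitoneal SKF-81297, a dopamine agonist, at 1 mg/kg. Its brief benefit leaves the deficit's cause undecided. Group samples by measured axon survival, and include genotype in the analysis.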